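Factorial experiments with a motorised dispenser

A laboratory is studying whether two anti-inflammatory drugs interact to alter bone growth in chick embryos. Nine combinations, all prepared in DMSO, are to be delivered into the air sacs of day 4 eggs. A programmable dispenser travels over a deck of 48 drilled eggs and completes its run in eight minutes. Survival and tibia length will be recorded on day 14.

Most people would fill the deck and seal everything afterwards. That leaves dosed eggs upright for minutes, which reportedly increases mortality, probably because the embryo floats beneath concentrated solvent. Instead, load one egg per cycle, interleaving the combinations. Dispense, seal with ready molten paraffin and turn the egg onto its side within seconds, before loading another. Keep it horizontal in the incubator too. The size of the penalty has not been established, so check the routine first by comparing survival in solvent-only and uninjected eggs.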